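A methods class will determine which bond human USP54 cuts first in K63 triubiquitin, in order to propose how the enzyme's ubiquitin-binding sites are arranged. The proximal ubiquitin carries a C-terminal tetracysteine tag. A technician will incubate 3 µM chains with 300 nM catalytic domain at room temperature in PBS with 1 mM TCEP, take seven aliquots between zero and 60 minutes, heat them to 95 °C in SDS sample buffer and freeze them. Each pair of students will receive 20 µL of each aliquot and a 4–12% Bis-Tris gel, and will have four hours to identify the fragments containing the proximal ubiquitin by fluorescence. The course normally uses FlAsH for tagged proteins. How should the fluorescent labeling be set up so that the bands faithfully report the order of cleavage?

I start with what the bands must distinguish. Cutting the distal bond first gives tagged diubiquitin, whereas cutting the proximal bond first gives tagged monoubiquitin. Both routes can end at monoubiquitin, so the early aliquots carry the answer.

The obvious setup is to label the chains with FlAsH and then digest them. But could the label itself produce a preference? A bulky dye on the proximal ubiquitin might favor or obstruct one binding register. Residual arsenical or its dithiol might also disturb USP54, a cysteine protease with structural zinc. These are only risks, but a clean gel would not reveal them, and nothing requires the dye to be present during cleavage.

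Can I label afterward, given that the samples are boiled in SDS? FlAsH recognizes a short motif with reduced cysteines and needs no folded domain, so denaturation is acceptable. Each tagged fragment has one identical motif, so signals should be roughly proportional to molar amounts. The cysteines might oxidize during storage, but fresh TCEP reverses disulfide formation.

Sensitivity looks ample: 3 µM × 20 µL gives 60 pmol of tag per aliquot, enough to see a minor product. The gel should separate all three chain lengths in MES buffer, and labeling, running and imaging fit within four hours. Could the cysteine-rich enzyme masquerade as a product? It is less abundant and should run well above both cleavage fragments.

I would therefore digest unlabeled chains and have the students add FlAsH to the stopped, thawed aliquots. I would use about 20 µM dye with 5 mM fresh neutral TCEP, warm to 70 °C for ten minutes, cool for fifteen, then run the gel and image it before staining. My one precaution is to omit DTT and mercaptoethanol from the technician's sample buffer, since concentrated thiols can compete for the dye.

I am fairly confident that the earliest fluorescent product will identify the preferred bond, with tagged monoubiquitin supporting an additional distal S2 site.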